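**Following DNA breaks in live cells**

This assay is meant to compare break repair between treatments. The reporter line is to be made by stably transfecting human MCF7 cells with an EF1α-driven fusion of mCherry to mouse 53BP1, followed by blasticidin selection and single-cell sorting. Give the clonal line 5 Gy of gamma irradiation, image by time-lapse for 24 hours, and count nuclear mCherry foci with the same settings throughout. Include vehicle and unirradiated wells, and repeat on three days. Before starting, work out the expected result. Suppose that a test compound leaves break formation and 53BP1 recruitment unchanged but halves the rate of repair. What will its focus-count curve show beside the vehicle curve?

**Expected result.** The two curves will rise together to a similar early peak, and the compound curve will then fall about half as fast, with twice the half-life. If foci above background halve every 3 hours in vehicle, for example, they will halve every 6 hours with compound. Unirradiated wells should stay low and flat.

**Reasons.** The peak depends mainly on how many breaks form and how efficiently 53BP1 reaches them, and neither has changed. It may be slightly higher and later with compound, because fewer breaks are repaired while foci are still assembling. The decline reflects repair, so this is where the curves separate. With the illustrative half-lives above and a peak of 40 induced foci, the counts would be roughly as follows.

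| Hours after peak | Vehicle | Compound |
|---|---|---|
| 0 | 40 | 40 |
| 6 | 10 | 20 |
| 12 | 2–3 | 10 |
| 18 | About 1 | 5 |

Could a tagged mouse protein form spots unrelated to breaks in human cells? To hide a twofold change in rate, such spots would have to make up much of the count after irradiation. That is unlikely, because the domains that direct 53BP1 to damaged chromatin are well conserved, the histone marks they recognise are the same in both species, and mCherry is monomeric. Both treatments also use the same clone, so any constitutive spots would add the same background to each curve and be visible in the unirradiated wells.

**Analysis.** Subtract the unirradiated count, fit the decline from the peak, and compare half-lives across the three days. Real curves often have fast and slow phases, but halving the repair rate stretches both, so the treated cells should take about twice as long to clear any given fraction of their foci.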